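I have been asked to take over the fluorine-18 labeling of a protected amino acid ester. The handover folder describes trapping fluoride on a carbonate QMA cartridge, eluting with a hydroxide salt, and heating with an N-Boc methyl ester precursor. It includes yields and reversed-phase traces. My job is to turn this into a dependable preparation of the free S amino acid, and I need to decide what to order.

Most people would begin by swapping hydroxide for tosylate and conditioning the cartridge with bicarbonate, hoping to spare the stereocenter. That would buy me very little. Tosylate pushes basic anions off the resin, and bicarbonate treatment leaves the eluate more basic than water alone does. Once heated, my Boc methyl ester would probably still end up close to racemic.

What I really need is an alpha proton that is harder to remove. Moving to a tert-butyl ester should save most of the enantiomeric excess, and also replacing Boc with trityl should save virtually all of it, even with hydroxide. Bulk probably shields the proton, and trityl should acidify it less. I will therefore order the N-trityl tert-butyl ester. If I use tosylate, the cartridge gets only a 2 mL water rinse.

Support for that ranking is thin, so I need my own measurement. I will resolve a racemate by chiral HPLC, then compute 100 × (S − R)/(S + R) from peak areas before and after labeling. If the value falls sharply, I will revisit the protection first.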